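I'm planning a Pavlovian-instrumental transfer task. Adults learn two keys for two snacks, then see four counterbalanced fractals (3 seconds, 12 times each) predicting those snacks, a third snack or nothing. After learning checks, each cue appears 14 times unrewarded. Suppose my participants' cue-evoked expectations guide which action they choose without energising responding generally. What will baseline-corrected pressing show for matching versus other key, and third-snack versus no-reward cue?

Picture your participant entering the test, having just shown that she knows which key and fractal go with each snack. A fractal appears, she thinks of its snack, and she favours the key that earned it. When the third-snack cue appears, she expects food, but neither key leads to it. With no general energising, she has no more reason to press than during the no-reward cue.

Over the next minutes she sees 56 cues without reward, so her expectations could fade. To erase the effect, they would have to vanish within the first few presentations, whereas specific transfer usually withstands a test this long. Later trials may simply be weaker.

Pictures might also drive her less strongly than sounds. That would matter if she missed or confused them, but your learning checks address this, and every comparison is between counterbalanced fractals. Modality could alter the effect's size but is unlikely to alter its pattern.

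Expect baseline-corrected pressing to be clearly higher on the matching key than on the other, which should stay near baseline or fall as she reallocates presses. The third-snack and no-reward cues should differ little, with both near or somewhat below baseline. That is specific transfer without general transfer.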